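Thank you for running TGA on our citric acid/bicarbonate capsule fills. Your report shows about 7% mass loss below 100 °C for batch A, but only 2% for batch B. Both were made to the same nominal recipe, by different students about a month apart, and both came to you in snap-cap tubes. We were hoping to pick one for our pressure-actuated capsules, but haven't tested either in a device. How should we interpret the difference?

My best guess is that A contains more water, either from damp handling or because that student used citric acid monohydrate. The monohydrate is 8.6% water, so it would add roughly 4% loss to a typical blend, close to your gap.

Drier isn't necessarily better. Where little water enters a capsule, the acid's own water helps drive the reaction. If yours burst through gelatin, a drier, slower fill can open at much lower pressure, probably because the wet outlet has longer to weaken.

However, TGA alone can't separate water from carbon dioxide. Moisture lets the acid and bicarbonate react during heating, and bicarbonate itself begins decomposing near the top of that range, so these figures aren't simply water contents. B could even read low because it had already partly reacted. Snap caps admit moisture, so age and storage may matter as much as preparation.

Check gas yield before choosing. Add equal masses of each batch to water in a vessel connected to a gas syringe, in triplicate, and compare volume and speed. About 200 mg suits a 100 mL syringe. Keep the water volume small and constant, since carbon dioxide dissolves. Also ask which acid bottle each student used, and look for caking.

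Adding water hides the effect of the powder's own, so choose by opening pressure and time in about five devices per batch. For a bare gelatin outlet, I'd provisionally favour A if it is free flowing and yields well. If both are caked or yield poorly, make a fresh batch. For a few days' storage in gelatin, use undried monohydrate, then fill and seal in foil at 15 to 19% relative humidity. Skip desiccant, which embrittles the shells.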